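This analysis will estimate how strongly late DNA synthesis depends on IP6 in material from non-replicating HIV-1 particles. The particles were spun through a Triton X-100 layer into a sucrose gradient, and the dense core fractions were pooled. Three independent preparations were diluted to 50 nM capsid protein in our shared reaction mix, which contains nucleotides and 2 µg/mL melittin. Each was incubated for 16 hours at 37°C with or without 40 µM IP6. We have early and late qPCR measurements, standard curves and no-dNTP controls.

A low melittin dose is a concern when melittin is responsible for opening enveloped particles. Below roughly 2.5 µg/mL at this input, such particles can make late DNA without added IP6. The evidence is limited, and the proposed cause is protection of the core by remaining membrane. Here, detergent stripped the envelope and the gradient separated the cores before they met melittin. No melittin titration is needed, and the paired reactions will be compared directly.

1. Convert quantification cycles to copies per reaction using each target's standard curve. Flag values outside the quantifiable range and average technical replicates.

2. Compare each reaction with its no-dNTP control. Signal that does not require dNTPs reflects DNA already present, such as plasmid carryover, and will not count as new synthesis.

3. Confirm that the supplemented reaction from each preparation made late DNA well above that background. If it did not, report that preparation as uninformative.

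4. Within each preparation, calculate fold dependence as late copies with IP6 divided by late copies without IP6. Where the denominator is at the no-dNTP background, report the ratio as a lower bound.

5. Calculate the same ratio for early DNA. A larger effect on late products would indicate that IP6 mainly supports completion of synthesis, consistent with a role in keeping the capsid intact.

6. Show all three late ratios. If all are quantifiable, calculate their mean and a 95% t interval on the log scale, then convert back to fold changes. If any are lower bounds, report the individual values and bounds instead.

The result will be read at face value as the IP6 dependence of these isolated cores in this buffer. A large ratio will indicate a strong requirement, while a ratio near one, with both reactions well above background, will indicate little need for added IP6.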